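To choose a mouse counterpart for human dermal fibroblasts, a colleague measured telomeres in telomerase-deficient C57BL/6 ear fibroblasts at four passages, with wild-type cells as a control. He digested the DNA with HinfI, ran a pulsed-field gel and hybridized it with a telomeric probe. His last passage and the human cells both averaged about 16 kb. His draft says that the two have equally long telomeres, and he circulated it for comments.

Most people would start by comparing the two means, as he did. However, mouse HinfI fragments contain roughly 10 kb of subtelomeric DNA, whereas human fragments contain a few kilobases. His mouse repeats may average only about 6 kb, well below the human ones, so the conclusion itself needs revising.

His samples can supply a better estimate. He should rerun the wild type and all four passages together, loading equal amounts measured by fluorometry after digestion, and probe the denatured DNA. The shorter samples also need a constant-field 0.7% gel, since pulsed-field runs can miss fragments under about 5 kb.

For each mouse lane, he should sum the background-subtracted intensities, I = ΣODᵢ, and calculate M = I/Σ(ODᵢ/Lᵢ), where Lᵢ is fragment length. Signal tracks repeat content, so fitting M = S + kI within each gel gives the subtelomeric length as the intercept S. Curvature or disagreement between gels should prompt a check of loading and interstitial repeats.

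The revised draft should give raw M and M − S with its uncertainty, beside human lengths corrected with their own offset.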